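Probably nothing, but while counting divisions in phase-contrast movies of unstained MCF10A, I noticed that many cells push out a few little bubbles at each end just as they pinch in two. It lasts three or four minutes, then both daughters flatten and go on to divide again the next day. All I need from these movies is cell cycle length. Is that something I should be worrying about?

No, that sounds like normal polar blebbing. As the furrow tightens, pressure inside the cell pushes small patches of membrane away from the actin cortex at the poles. The cortex then reforms beneath each bleb and pulls it back. A few minutes of this during anaphase and cytokinesis is common in healthy cultured cells.

The best reassurance is what you've already seen: both daughters flatten and divide again the next day, which is about right for MCF10A. Dying cells tend to bleb for much longer, shrink and fail to spread again. You don't need to change anything or exclude these cells.

For cycle length, pick one clear landmark, such as the first frame showing two daughters, and measure to the same point in the next division. Keep a record of cells that leave the field or haven't divided by the end, and follow cells born early enough to have time to finish, since otherwise you favour short cycles. MCF10A also slow down as they become crowded, so compare movies at similar densities.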